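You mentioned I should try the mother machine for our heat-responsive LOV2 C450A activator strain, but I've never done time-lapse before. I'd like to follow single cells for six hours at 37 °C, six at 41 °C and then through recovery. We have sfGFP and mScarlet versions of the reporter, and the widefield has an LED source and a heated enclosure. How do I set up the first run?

Make the first run a pilot with the mScarlet strain, since LOV2 barely absorbs its excitation light. C450A blocks the normal photocycle, but hours of blue light can still switch it and mimic heating. Whether repeated GFP exposures are enough is uncertain. sfGFP matures faster and tracks induction better, so it's the alternative if it passes the exposure check below. I'm assuming E. coli for these settings.

The day before, tape a fine thermocouple to a dummy chip and find the settings that give 37 and 41 °C at the sample, with the oil objective in contact because it draws heat away. Time the transition too, as enclosures can take tens of minutes. Preheat for at least three hours on the day.

Borrow a proven chip if you can, with channels about 1.2 µm wide and 25 µm long. Passivate it with BSA for 30 to 60 minutes, then load exponential cells concentrated about 50-fold, spinning them in if necessary. Run filtered, supplemented M9 with 0.5 mg/mL BSA at about 10 µL/min, after a faster flush to clear the trench. A 30 mL syringe is ample. Prewarm and degas the medium, because heating brings out bubbles.

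Keep the enclosure dark and filter blue out of the phase lamp. Allow two to three hours for settling, then record six hours at 37 °C, six at 41 °C and six of recovery. At 60× or 100×, image 10 to 15 positions in phase contrast every three minutes and fluorescence every nine. Start near 10% LED power and 50 to 100 ms, checking on induced cells that you won't saturate. Use hardware autofocus if available and stay for both shifts, since thermal drift is the likeliest way to lose the run.

Follow mean fluorescence and elongation rate with DeLTA or BACMMAN. Leave a few positions without fluorescence exposure except for one frame at the end of each stage, and cut the dose if those grow faster or differ in brightness. Expect the signal to lag, since both reporters clear mainly by dilution. Once this works, add a constitutive reporter strain to separate switching from bleaching and the general effects of heat.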